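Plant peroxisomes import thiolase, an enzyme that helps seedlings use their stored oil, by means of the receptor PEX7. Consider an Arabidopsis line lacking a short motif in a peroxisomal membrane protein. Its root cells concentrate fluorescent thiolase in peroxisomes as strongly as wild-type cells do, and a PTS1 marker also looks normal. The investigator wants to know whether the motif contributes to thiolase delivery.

A reusable receptor present in excess can hide a damaged transport cycle. The investigator should therefore knock PEX7 down to matching, immunoblot-verified levels in both lines, leaving enough for normal wild-type import. The evidence comes from limited yeast work, so this level must be found by titration. If the mutant's peroxisome-to-cytosol ratio now drops for thiolase alone, the motif is required when receptor is scarce. Undepleted seedlings should also be fractionated, since a larger share of PEX7 in the mutant's organelle pellet suggests trapping even while delivery looks normal.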